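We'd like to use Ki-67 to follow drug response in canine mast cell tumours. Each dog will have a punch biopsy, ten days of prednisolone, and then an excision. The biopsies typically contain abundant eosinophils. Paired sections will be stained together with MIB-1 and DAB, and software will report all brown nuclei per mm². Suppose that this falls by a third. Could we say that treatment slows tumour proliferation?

You would be letting a single signal establish identity in a mixed population. Whenever outsiders can give that signal, they swell the target's tally, and changes in their numbers pass for changes in the target. The routine typing PCR for Listeria overcounts one serotype in this way, because certain other strains give identical bands.

Your outsiders are granulocytes, and steroids commonly deplete tissue eosinophils. You could therefore see a fall with no change in tumour proliferation, so that result alone wouldn't support the claim.

In these tumours, granulocytes often stain weakly and nonspecifically with MIB-1 and DAB, and dividing by area leaves them in the count. Grade nuclei by their central DAB intensity and compare strong nuclei per mm². Start with strong below 70, where 0 is darkest and 255 lightest, then adjust on inflamed biopsies to exclude granulocytes while retaining clearly labelled tumour nuclei. Record inflammation at both visits. This appears to lessen the bias, but strong staining isn't proven tumour-specific, so confirm any fall with KIT and Ki-67 double labelling on some pairs.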